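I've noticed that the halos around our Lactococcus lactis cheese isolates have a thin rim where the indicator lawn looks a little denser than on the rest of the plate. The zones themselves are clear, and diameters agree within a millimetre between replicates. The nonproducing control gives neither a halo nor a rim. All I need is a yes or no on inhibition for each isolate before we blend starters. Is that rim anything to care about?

No, that rim is common around inhibition zones, and you can score those isolates as positive. Indicator cells just outside the zone most likely grow a little better because they get the nutrients that go unused in the cleared area. That also explains why your nonproducer has no rim. Clear zones, replicates within a millimetre and a clean negative control are what you want to see. If you record diameters, just measure to the edge of the clear area.

For blending, bear in mind that a yes applies to the indicator you used. Lactococcal bacteriocins often hit other lactococci, so a producer can suppress its partners and slow acidification. If you haven't already, spot each positive isolate on a lawn of each strain you plan to mix it with, including any adjunct cultures, using the same assay. Where a partner is inhibited, put the two in separate blends or choose a tolerant partner.

Before scaling up, run the finished blend in milk at your usual inoculum and make temperature, following pH for about six hours beside the same blend without the producer. If it acidifies on schedule and the partners showed no inhibition, go ahead.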